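Malaria-infected red cells display a parasite protein called PfEMP1. Silencing its genes probably leaves some on the surface, so antibodies that still bind are wrongly assigned to other targets. The protein's share of binding comes out too small.

Likewise, glycoproteins are oxidized with periodate to make "sugar-free" controls for sugar-binding receptors. Some sugars resist, and binding can even rise, possibly because inner ones become exposed. Recognition then looks independent of sugar. Both controls confuse reduction with removal.

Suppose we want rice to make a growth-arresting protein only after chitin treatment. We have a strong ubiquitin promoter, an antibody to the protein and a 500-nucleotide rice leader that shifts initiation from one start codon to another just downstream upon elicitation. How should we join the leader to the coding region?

Simply putting the first start out of frame would also trust a partial disabling to give zero.

| Case | Disabling step | Remainder |
|---|---|---|
| Parasite | Silencing | Probably PfEMP1 |
| Glycoprotein | Oxidation | Resistant sugars |
| Rice | Frameshift | Probably ribosomes skipping the first start |

We should suspect that untreated rice would be stunted. The remedy comes from a single other leader, where two further changes are both needed and leave induction working.

Keep the whole leader, give the first start a strong Kozak context, and add about 15 nucleotides between the starts, along with the frameshift. Begin the protein at the second start. Then immunoblot untreated and chitin-treated rice to see whether the design transfers.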